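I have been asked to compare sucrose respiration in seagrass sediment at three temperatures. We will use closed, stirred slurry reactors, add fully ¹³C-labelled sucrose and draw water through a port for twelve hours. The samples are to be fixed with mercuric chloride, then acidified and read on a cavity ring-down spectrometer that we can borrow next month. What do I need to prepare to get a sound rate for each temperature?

The ¹³CO₂ in a stored vial includes whatever formed after sampling, and no analyser can tell that part from the rest. Water from seagrass slurries fed labelled sucrose sometimes shows signs of ongoing metabolism even after a nominally heavy mercury dose. Nobody knows how often or how much, so I need a separate record of the sugar consumed.

1. At every time point, including zero, I will withdraw 5 ml and immediately freeze 2 ml at −20 °C.
2. I will seal the other 3 ml in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, ticking off both dosing and mixing.
3. I will measure sucrose in the frozen portions by gas chromatography–mass spectrometry. Twelve times the fall in molar concentration gives the labelled carbon lost.
4. I will exclude and report any vial whose inorganic ¹³C above natural background, per litre of sample, exceeds that loss by more than measurement error.

This costs a second analysis and perhaps some points. People have worked this way, although nobody has compared it with poisoning alone. A bad vial can also slip through, because carbon that went into biomass and other products leaves slack in the balance.

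Given the month's wait, I also need a storage test. I will poison replicate vials of live slurry water, then add label, measuring half at once and half after my longest storage. Labelled controls of poisoned sterile water and unpoisoned slurry water will sit beside them.

If any stored poisoned sample clearly exceeds the fresh and sterile ones, preservation is failing, for whatever reason, and I will verify dosing and mixing, shorten storage and retest. If nothing gains ¹³CO₂, I will repeat with active slurry. If only the unpoisoned vials gain, I will keep both my dose and the frozen portions, since occasional failures remain possible.

Today I will reserve freezer space, the sucrose analyses and an early instrument slot for the fresh test vials.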